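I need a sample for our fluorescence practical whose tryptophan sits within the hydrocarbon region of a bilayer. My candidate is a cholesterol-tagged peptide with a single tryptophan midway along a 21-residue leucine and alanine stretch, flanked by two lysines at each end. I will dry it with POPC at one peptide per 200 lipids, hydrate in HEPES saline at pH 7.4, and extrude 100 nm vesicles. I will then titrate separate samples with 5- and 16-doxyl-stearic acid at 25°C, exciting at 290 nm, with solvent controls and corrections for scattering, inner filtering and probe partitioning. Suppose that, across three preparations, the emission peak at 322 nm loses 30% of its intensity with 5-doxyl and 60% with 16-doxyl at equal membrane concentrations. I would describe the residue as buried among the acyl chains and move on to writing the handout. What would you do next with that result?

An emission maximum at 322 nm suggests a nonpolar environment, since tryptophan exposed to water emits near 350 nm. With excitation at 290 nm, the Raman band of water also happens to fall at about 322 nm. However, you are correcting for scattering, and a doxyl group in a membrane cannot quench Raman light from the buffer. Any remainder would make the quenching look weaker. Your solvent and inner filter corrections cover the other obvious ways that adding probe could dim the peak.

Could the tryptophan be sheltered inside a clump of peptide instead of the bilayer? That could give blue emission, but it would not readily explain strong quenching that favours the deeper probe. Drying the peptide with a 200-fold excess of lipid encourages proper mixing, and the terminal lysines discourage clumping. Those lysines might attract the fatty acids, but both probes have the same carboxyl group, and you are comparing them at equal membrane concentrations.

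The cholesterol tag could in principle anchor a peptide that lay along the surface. Stronger quenching by 16-doxyl would not exclude that by itself. It is an empirical lesson from a small range of anchored peptides that this probe can quench a surface tryptophan even when 5-doxyl does nothing, probably in part because its flexible chain bends back toward the water. I therefore need to ask whether the rest of your result looks like an exposed residue.

It does not. Both of your probes quench substantially, which is usual for a residue inside the bilayer, and a tryptophan held out in the water would not emit at 322 nm. The sequence gives an independent reason to expect insertion. Twenty-one helical residues extend a little over three nanometres, about enough to span the hydrocarbon region of POPC, and a stretch of leucine and alanine can enter it without help from cholesterol. That leaves the lysines at the surfaces and the tryptophan near the middle.

With the same result in three preparations, I would be comfortable describing the residue as buried among the acyl chains, without quoting an exact depth. The handout can be your next job, since you would have the sample your practical needs.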